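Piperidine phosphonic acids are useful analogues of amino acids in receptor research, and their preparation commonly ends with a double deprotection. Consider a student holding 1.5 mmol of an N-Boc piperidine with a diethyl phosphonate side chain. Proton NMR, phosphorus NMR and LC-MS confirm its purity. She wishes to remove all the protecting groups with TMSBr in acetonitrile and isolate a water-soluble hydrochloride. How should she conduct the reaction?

The esters are ethyl esters, so their cleavage puts 3.0 mmol of ethyl bromide beside the emerging piperidine. Irreversible N-ethylation can follow at room temperature. Omitting base offers no dependable protection, because anhydrous deprotection may leave some nitrogen unprotonated.

The remedy is to include 3-mercaptopropyl silica together with triethylamine, so that ethyl bromide is captured as a bound thioether. Four equivalents of thiol at 1.2 mmol/g require 1.5 × 4 / 1.2 = 5.0 g of dry silica. Suspend this with the substrate and 6.0 mmol of triethylamine in dry acetonitrile under nitrogen. Add 12 mmol of TMSBr dropwise at 0 °C, and stir at room temperature until quenched aliquots show complete deprotection.

Filter, rinse and evaporate, then hydrolyze for one hour in aqueous methanol, including aqueous methanol washings of the silica. Desalt and form the hydrochloride.

The evidence is narrow and does not prove both additives essential. Run a small portion first, checking the desalted product for an extra 28 mass units and N-ethyl methylene signals near 3.2 ppm.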